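In sorghum, a morphogene vector that works on its own can fail as the helper in altruistic transformation, where one Agrobacterium culture delivers Wus2 and Bbm and another delivers the trait. A vector with the Axig1 promoter driving Wus2 gives transformants alone, yet can give no trait-bearing plants as a helper, although the evidence for that failure is thin. A helper with the PLTP promoter driving both genes does give morphogene-free trait plants. Single-vector success is therefore not enough reason to commit your embryos to a helper.

The cause is unsettled. One possibility is that Axig1 drives too little WUS production to stimulate neighbouring cells that received only the trait. Other differences between the vectors, or embryo and culture conditions, could also explain it.

**Test the helper first.** The PLTP helper, pGL190, is a workable starting choice. If you have another, split one embryo batch between the two, each mixed with the same trait vector, and include each culture alone as a control. Compare independent, morphogene-free trait events. Early fluorescence shows only delivery.

**A working procedure**

1. Suspend each culture of thymidine-auxotrophic LBA4404, carrying an accessory virulence plasmid, to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet. Mix nine parts trait to one part helper.
2. Infect 1.5–2 mm immature embryos for five minutes. Co-cultivate in darkness at 24°C for seven days, then rest for seven.
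3. Mature on 20 mg/L hygromycin for an hph marker, and root without selection.
4. Screen by PCR for trait, marker and Bbm, discarding escapes and morphogene carriers. Expect roughly a third to a half of trait-positive plants to be carriers.
5. Distinguish plants from the same embryo by adaptor-ligation PCR, with a wild-type control for background bands. Counting plants can overstate events more than twofold.

With pGL190 and a reporter construct, expect roughly 10–12 independent, morphogene-free events per 100 embryos in genotype RTx430 and, on much less evidence, in SC187. Batches vary, and genotypes differ about a hundredfold in single-vector transformation, so set your planning rate from your own first batches.

**Limits.** The contrast between helpers applies to RTx430. Helper performance with other promoters, genotypes or traits isn't established, so run the check there too. The Axig1 vector, pPHP81814, remains usable for single-vector transformation with morphogene excision.

If your helper does as well as pGL190, keep it. If only pGL190 works, switch before scaling up. If both fail, examine delivery, selection, embryos and the trait before blaming the promoter.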